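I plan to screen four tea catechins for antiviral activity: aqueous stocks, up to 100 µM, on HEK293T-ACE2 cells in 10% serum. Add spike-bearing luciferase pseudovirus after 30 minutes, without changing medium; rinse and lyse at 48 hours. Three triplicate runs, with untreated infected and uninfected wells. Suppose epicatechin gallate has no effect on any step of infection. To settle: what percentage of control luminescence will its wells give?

A compound with no effect on infection should leave luminescence unchanged, provided that it also spares the cells and the readout. If epicatechin gallate nevertheless appeared active while the infected and uninfected controls looked normal, the cause would lie in something those untreated wells cannot reveal.

The first candidate is cell damage during the 48-hour exposure. Catechins can oxidise in medium and generate peroxide, and injured HEK293T cells would make less luciferase or be lost in the rinse. To mimic a convincing hit, this would have to remove something like half of the reporter output. That is unlikely for this compound under these conditions. Epicatechin gallate lacks the trihydroxy B ring that makes epigallocatechin and EGCG oxidise especially readily, and 10% serum binds much of it, lowering the free concentration. The 100 µM maximum may slow growth somewhat, but extensive killing is not expected, and lower doses have a wider margin. Aqueous stocks also remove solvent toxicity as a concern.

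The second candidate is direct inhibition of luciferase or absorption of its light. However, the medium is removed and the cells are rinsed before lysis. Catechins enter cells poorly, and the residue is diluted again by lysis buffer and substrate, probably to around a micromolar or less. Substantial interference at that level is unlikely.

The epicatechin gallate wells should therefore give about 100% of the untreated infected control after background subtraction, with an essentially flat dose response. As a rough estimate, ordinary scatter would span 80 to 120%, with at most a modest dip at 100 µM. A parallel cell count at the top dose would be a sensible way to confirm any apparent hit among the four catechins, but it does not change this prediction.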